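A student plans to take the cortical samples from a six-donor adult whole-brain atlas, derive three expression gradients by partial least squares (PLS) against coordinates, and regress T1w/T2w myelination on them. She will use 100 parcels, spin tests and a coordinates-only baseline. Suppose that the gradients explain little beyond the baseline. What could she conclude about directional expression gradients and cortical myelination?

Smooth maps can agree through position alone, but her spin tests and baseline already address that.

The weakness is that her predictors are estimated inside a narrow slice of the available variation. A trend spanning a whole system is probably harder to orient from a slice whose members are much alike, and a poorly oriented predictor can miss a real relationship.

Her slice is cortex, and the discarded structures carry large expression differences that covary with position. Her estimate may therefore be too low. She could conclude that these cortex-only gradients add little, but not that expression gradients in general do.

Even for a purely cortical target, she should fit PLS to cortex, subcortex, brainstem and cerebellum, correcting donor effects across them together. Only the projection of scores should be limited to cortex. Such gradients can explain myelination better, although the support is one atlas. She should repeat the joint regression in the same parcels, bootstrap the R² difference between the fits, and judge the whole-brain gradients against her baseline before drawing a negative conclusion.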